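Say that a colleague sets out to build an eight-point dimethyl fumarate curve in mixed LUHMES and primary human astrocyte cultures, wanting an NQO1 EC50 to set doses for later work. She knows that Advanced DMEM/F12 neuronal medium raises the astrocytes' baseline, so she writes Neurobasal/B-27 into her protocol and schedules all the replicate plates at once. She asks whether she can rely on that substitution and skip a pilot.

No. She has picked the right medium to start with, but it is known to permit induction only in astrocytes alone, and the neurons themselves could contribute to the nearly flat response of co-cultures in the old medium. An EC50 fitted to a flat curve would give her no basis for later doses.

She should make up Neurobasal with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin, keeping the tetracycline that LUHMES cells need to differentiate. A small pilot can hold astrocytes alone and mixed cultures in this medium, plus astrocytes in maintenance medium for reference. Following a 24-hour pre-incubation, each receives 40 µM dimethyl fumarate or matched vehicle for 30 hours. She should read dicoumarol-subtracted NQO1 at 1 and 2 µg protein, look at the vehicle values themselves, and inspect neurites and a neuronal marker.

If the astrocytes respond and the mixed cultures do not, her next task is to examine what the neurons contribute. If the mixed cultures differentiate and respond, she should choose replicate numbers from their variability and run all eight doses.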